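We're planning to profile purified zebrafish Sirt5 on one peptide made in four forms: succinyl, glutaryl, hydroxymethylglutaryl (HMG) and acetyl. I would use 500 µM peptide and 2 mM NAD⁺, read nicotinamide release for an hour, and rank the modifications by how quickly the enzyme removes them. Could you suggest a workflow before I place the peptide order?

Add the unmodified peptide to your order, because you will need it as a product standard.

Ranking by nicotinamide assumes that every substrate gives the same amount of product per nicotinamide. With purified Sirt4 and HMG-CPS1 peptide, release is two to three times the deacylation measured by mass spectrometry, although the acetyl form gives agreement. A difference that large can distort a ranking. It isn't established whether Sirt5 behaves this way, so I would start with the approach used for Sirt4 and check each substrate.

1. Choose enzyme concentrations that keep each reaction linear over the hour. For each peptide, use identical conditions for the coupled assay and LC-MS.
2. Include no-peptide blanks. They remove background, but cannot correct a discrepancy that depends on a particular acyl peptide.
3. Withdraw samples at 0 and 60 minutes into an equal volume of 0.5% trifluoroacetic acid, and account for that dilution later.
4. Make LC-MS standard curves for all four substrates and their shared product in the quenched buffer. Raw peak areas can mislead when peptides ionize differently.
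5. Confirm that substrate loss matches product formation in each reaction.
6. Compare both readouts for the acetyl control. Sirt5 is a weak deacetylase, so if the signal is too small, use Sirt4 with acetyl-CPS1, where agreement is expected. A passing control does not replace the other standards.
7. For each acyl group, work out f = deacylated peptide / blank-corrected nicotinamide. Don't import the Sirt4 ratio.

If you later want routine plate kinetics, first see whether each f stays constant over your times and concentrations. Where it does, multiplying corrected nicotinamide by that f is the first correction to try. For the present comparison, rank the four modifications by calibrated product formed per minute per enzyme.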